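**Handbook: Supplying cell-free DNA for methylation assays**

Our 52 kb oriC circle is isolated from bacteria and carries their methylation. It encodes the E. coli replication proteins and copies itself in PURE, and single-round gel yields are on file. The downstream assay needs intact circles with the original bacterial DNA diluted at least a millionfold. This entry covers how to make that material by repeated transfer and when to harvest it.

1. **Add 8% (w/v) dextran 200,000 to the reaction and the dialysis buffer at every transfer, including the first.** Without it, the harvest may contain fast-replicating deletion circles. These are thought to come from broken DNA being religated. Holding back their formation can make encapsulation unnecessary for a preparation this short.

2. **Verify the protein supply before starting.** Supplement with pooled purified proteins, then single ones, suspecting primase and single-stranded DNA-binding protein first. Correct shortages by codon optimization or translation-enhancing N-terminal tags. Use the actual circle, because small reporters conceal deficits.

3. **Retain the other safeguards.** Inward-facing ter sites around oriC, Tus, RecG, RecJ and exonucleases I, III and V reduce aberrant replication, though smaller circles can still form.

4. **Incubate 10 µl containing 50 pM template for nine hours at 37°C with shaking.** Dialyze against 150 µl through a 6–8 kDa membrane to replenish substrates. Maintain a control lacking dextran for at least three rounds, as differences emerge late.

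5. **Finish an aliquot before measuring.** Dilute it fivefold into replication buffer with RNase A and supercoiling and repair enzymes for 15 minutes at 37°C, so that intermediates are counted. Quantify the full-length supercoiled band against serial standards on 0.5% agarose. Expect some linear and well-bound DNA.

6. **Transfer without purification, diluting by supercoiled output divided by input.** This restores the starting concentration. Harvest once the log2 values of these ratios total at least 20, which corresponds to about a millionfold amplification.

7. **Release the batch only after sequencing.** Also require steady yields and no buildup of smaller bands. Electrophoresis alone overlooks origin mutations and rare deletions.

If smaller circles accumulate, return to clean stock, since rescue by dextran has not been shown. The mechanism is still a hypothesis. Validate larger templates or runs beyond about five rounds separately, as they may need compartments.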